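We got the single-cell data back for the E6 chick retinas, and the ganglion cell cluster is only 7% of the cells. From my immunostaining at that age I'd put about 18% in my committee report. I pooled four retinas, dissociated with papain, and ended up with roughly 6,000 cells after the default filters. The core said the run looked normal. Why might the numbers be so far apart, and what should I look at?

I suspect both numbers are biased, with the staining estimate high and the single-cell figure low. At E6, ganglion cells are concentrated centrally, so sections near the optic nerve overrepresent them compared with whole retinas, which include a large periphery of progenitors. They also lose their axons during dissociation and are easily damaged, which a normal run report would not reveal. The gap, about 420 cells against 1,080, is far too large for cell sampling noise.

Which antibody gave you the 18%? Neurofilament-M and RA4 transiently label precursors of every neuronal class in chick retina, so using either could explain a good part of the gap. TuJ1 also labels other young neurons.

Check the annotation first, because that takes only an afternoon. Plot POU4F family genes, ISL1, NEFM and RBPMS or RBPMS2 across all clusters. Young ganglion cells often sit in a neighbouring ATOH7-positive cluster, but don't reassign cells on NEFM alone. If a marker is absent everywhere, check its annotation in the chicken reference.

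Next, go back to the unfiltered matrix and see whether discarded barcodes are enriched for those markers. If they look like real cells, set gene and mitochondrial thresholds from your own distributions. Remove red blood cells from the denominator too, since they are nucleated in chick and can pass the filters.

Then recount a few sections from centre to edge, scoring Islet1-positive, Prox1-negative nuclei over all DAPI nuclei and weighting each region by its share of the retina. This removes horizontal cells but retains the first cholinergic amacrine cells, so also exclude cells with choline acetyltransferase or cross-check with Brn3a. Crowded progenitor nuclei are easy to undercount, which inflates the percentage.

If a gap remains, section one eye and dissociate its partner exactly as before, then stain both with the same antibodies. A suspension near 7% with sections near 18% points to dissociation, so digest more briefly and triturate gently. If both are near 18%, the difference arises in capture or analysis. Single-nucleus sequencing is the fallback for persistent cell loss.

For the committee, give both figures with their methods, revising the 18% if the recount warrants it. Single-cell proportions are unreliable measures of tissue composition, and your cluster should still be useful for expression analysis.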